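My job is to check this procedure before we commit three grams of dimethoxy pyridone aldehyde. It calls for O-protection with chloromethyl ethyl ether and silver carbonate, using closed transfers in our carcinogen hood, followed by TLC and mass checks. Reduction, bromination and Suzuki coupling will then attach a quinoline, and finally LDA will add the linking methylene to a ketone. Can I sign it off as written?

Exposure to the chloromethyl ether is everyone's first concern, but the closed transfers and dedicated hood cover that.

What bothers me is that we are trusting a rule about site selectivity beyond the reagents it was built on, with no test that separates the alternatives. A different kind of reactivity can favour the other site and still give one tidy spot.

Our silver recipe comes from ordinary halides. This chloride is oxocarbenium-like, which probably explains why silver carbonate can put it entirely on the pyridone nitrogen. I might not find out until four steps later, when the N-protected intermediate turns the proper wine-purple with LDA and gives no adduct. By then the aldehyde would be gone.

So I will rewrite the first step. Benzene and dichloromethane also lean towards nitrogen, whereas DIPEA in DMF should give around 4:1 for oxygen. As that has hardly been tested across substrates, I will try 100 mg first: dry DMF, 0.3 M, 2 equivalents of DIPEA, 3 of chloride, 3 hours at room temperature. I will measure the crude ratio, separate the isomers, and sign only when the major one shows its methylene carbon near 91 ppm instead of 71–78.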